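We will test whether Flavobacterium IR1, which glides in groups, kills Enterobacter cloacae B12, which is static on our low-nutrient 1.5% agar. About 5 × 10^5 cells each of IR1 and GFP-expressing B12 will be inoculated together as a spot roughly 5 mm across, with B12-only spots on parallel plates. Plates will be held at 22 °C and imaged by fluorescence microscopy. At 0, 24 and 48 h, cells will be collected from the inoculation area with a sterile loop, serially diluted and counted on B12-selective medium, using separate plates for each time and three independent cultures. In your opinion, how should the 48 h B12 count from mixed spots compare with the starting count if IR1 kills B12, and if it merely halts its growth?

Consider what a B12 cell meets as the drop dries. A million cells over about 20 mm² puts its neighbours roughly 4–5 µm away, so gliding IR1 should reach it early. It may still divide a few times on its reserves and the agar's nutrients while IR1 forms groups. Growth arrest could therefore leave the count above the inoculum, and killing must first cancel that head start. Three doublings, for example, would require about 90% killing to get back below the starting count. That could hide weak killing, but with the strains intermixed and most of two days in contact, effective killing should overcome it. Your 24 h sample will help reveal a rise followed by a fall.

A B12 cell might also be pushed out of the sampled area alive by passing IR1 groups. To mimic even a tenfold kill, however, they would have to export 90% of the population across distances of up to a few millimetres. Local rearrangement is much likelier, and wholesale transport would show as green cells at or beyond the spot's edge, so include that margin in your images.

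At harvest, dilution separates B12 from IR1 and its products. A cell that was only inhibited should resume growth on the selective medium and be counted, while a dead one will not, even if it still contains GFP.

If IR1 kills B12 effectively, expect the 48 h count to fall clearly below the starting count, plausibly by tenfold or more. If it merely halts growth, expect the count to stay near the starting value or somewhat above it, with no sustained decline. Use the measured 0 h recovery as your baseline, since a loop will not collect all 5 × 10^5 cells. B12 alone should increase, so falling short of that control shows antagonism, while a substantial fall below the starting count shows killing.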